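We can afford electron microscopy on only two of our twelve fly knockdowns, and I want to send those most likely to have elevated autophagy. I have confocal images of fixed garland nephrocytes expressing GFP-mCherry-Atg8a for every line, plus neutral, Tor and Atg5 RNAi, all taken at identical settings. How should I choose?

Ordinarily you would pick the lines richest in red puncta, but that could select blocked cells. Nephrocytes apparently consume this reporter rapidly, leaving few scorable vesicles and unreliable mCherry, so more autophagy shows up as less GFP.

Measure background-subtracted mean GFP across whole cells, average per larva, and divide by the neutral larvae's mean. Send the two consistently lowest lines, provided driver, temperature and UAS dosage match and cell sizes are similar. This hasn't worked uniformly across labs, so first verify that your Tor samples fall below one and your Atg5 samples exceed it.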